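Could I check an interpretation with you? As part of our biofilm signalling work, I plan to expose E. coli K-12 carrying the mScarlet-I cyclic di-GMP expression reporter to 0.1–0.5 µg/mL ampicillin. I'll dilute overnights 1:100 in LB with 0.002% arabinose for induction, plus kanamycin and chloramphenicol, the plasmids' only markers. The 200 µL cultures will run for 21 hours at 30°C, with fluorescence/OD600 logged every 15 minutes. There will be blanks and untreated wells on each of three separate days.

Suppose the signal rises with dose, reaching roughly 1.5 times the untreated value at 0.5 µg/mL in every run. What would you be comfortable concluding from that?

Let's start with the denominator, because ampicillin could lower OD and inflate our ratio. To get 1.5 times from that alone, we'd need OD to fall by a third while fluorescence held steady. Simply having fewer cells wouldn't do it, since they would also make less mScarlet-I. We'd need substantial lysis, altered shape or slower dilution of the protein. The MIC for K-12 is roughly 2–8 µg/mL, so at our doses we'd expect near-normal growth, perhaps with slight elongation at the top. An OD loss that large is unlikely, and would be obvious in the curves we're already collecting.

Next, are the cells really seeing the drug? Our markers are kanamycin and chloramphenicol resistance, so there is no plasmid β-lactamase to clear it, and the chromosomal AmpC is only weakly expressed.

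So we can be comfortable concluding that subinhibitory ampicillin reproducibly raises c-di-GMP reporter output with dose, by about 50% at 0.5 µg/mL, most likely reflecting increased c-di-GMP. We'd show the growth curves alongside it. The 1.5-fold figure describes accumulated reporter, so the messenger itself may change by a different factor, and we haven't yet established the pathway or an effect on biofilm.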